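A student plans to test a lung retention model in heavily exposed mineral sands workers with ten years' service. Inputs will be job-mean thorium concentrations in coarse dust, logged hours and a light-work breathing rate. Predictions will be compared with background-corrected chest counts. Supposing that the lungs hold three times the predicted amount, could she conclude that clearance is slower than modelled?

Model answer. The test treats an indirectly estimated input as known. Since any stored amount reflects both entry and removal, understated entry looks just like slow removal.

Here entry comes from air records, and bioassay in such workers can imply intakes three to four times higher, probably in part through sampling, grouping and breathing errors. She might therefore alter a sound model to fit a faulty input.

She should treat the counts as a check on the air estimates, dividing each by the Type S prediction for 1 Bq/day over ten years. Repeated 24-hour urines, corrected using unexposed controls, provide a second check that is more sensitive to dissolution. If both imply similarly high intakes, slower dissolution is an unlikely explanation and the air records are suspect, though slower mechanical removal of particles could also raise both results. Before revising clearance, she must verify sampler efficiency at the measured particle size, uniformity within jobs, and actual breathing rates.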